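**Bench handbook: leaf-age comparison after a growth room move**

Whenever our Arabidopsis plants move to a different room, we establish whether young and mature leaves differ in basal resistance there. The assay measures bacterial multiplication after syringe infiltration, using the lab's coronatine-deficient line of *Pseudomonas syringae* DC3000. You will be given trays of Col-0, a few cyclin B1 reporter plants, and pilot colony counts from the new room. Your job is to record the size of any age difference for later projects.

Use the standard single-strain growth assay. It can mislead when the only strain is wild-type DC3000, which may reach equal numbers in leaves that differ in resistance, probably because coronatine inhibits salicylic acid defenses. Such work needs a coronatine-deficient strain run in parallel. Ours is already deficient, so no additional strain is required.

1. **Use plants aged five to seven weeks, grown in short days.** These conditions keep them vegetative and provide both leaf ages at once.
2. **Select both ages from the same rosettes, beyond leaf ten.** This keeps plant variation and juvenile leaf traits out of the comparison.
3. **Stage the leaves.** Young leaves should be dividing over more than half their area, as judged from the reporter plants. Mature leaves should be full-sized without senescence. Skip those that are merely expanding, because they are intermediate.
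4. **Infiltrate at OD600 0.0002 in 10 mM MgCl₂.** A low dose leaves room for growth differences to develop.
5. **Plate day-zero samples.** Their counts must match, or unequal delivery could pass for unequal resistance.
6. **At 48 hours, take eight samples per age, each containing four discs from separate leaves.** Pooling smooths variation among leaves. Grind, dilute and plate each sample, then express its count per cm².
7. **Complete three independent experiments.** One sowing may be unusual. Add replication if the pilot suggests that the effect is small relative to the scatter.
8. **Calculate D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval.** An interval wholly above zero indicates stronger resistance in mature leaves. A tight interval around zero supports little or no difference, while a wide one calls for more samples.
9. **Record D with the strain and room conditions.** Other groups have had mixed outcomes, so compare your three estimates before anyone relies on an age effect here.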